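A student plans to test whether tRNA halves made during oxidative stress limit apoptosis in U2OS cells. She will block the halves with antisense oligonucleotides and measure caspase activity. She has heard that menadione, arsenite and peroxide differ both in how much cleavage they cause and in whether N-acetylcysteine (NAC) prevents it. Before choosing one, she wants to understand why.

**1. Why would peroxide leave her so little to block?**

Cleavage begins when RNases such as angiogenin escape their inhibitor, RNH1. In U2OS cells, 1 mM peroxide for 2 hours frees them inefficiently. Menadione and arsenite both weaken RNH1's binding to overexpressed angiogenin.

**2. Why does NAC stop only menadione's cleavage?**

NAC restores that binding with menadione but not with arsenite. Menadione probably acts through oxidation, and arsenite probably doesn't. However, menadione might instead attach to RNH1's cysteines, with NAC intercepting the drug. To credit oxidation, she must also block cleavage with a non-thiol antioxidant, avoiding ascorbate because it yields peroxide with menadione.

**3. What should she do before measuring apoptosis?**

Laboratories have reached differing results, so she should blot for 5′ tRNA-Gly-GCC halves after 2 hours of vehicle, 100 µM menadione, 500 µM arsenite or 1 mM peroxide, each with and without 5 mM NAC. Early cell death or another pattern means adjusting dose and timing and choosing again. Otherwise, she should test her oligonucleotides using menadione.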